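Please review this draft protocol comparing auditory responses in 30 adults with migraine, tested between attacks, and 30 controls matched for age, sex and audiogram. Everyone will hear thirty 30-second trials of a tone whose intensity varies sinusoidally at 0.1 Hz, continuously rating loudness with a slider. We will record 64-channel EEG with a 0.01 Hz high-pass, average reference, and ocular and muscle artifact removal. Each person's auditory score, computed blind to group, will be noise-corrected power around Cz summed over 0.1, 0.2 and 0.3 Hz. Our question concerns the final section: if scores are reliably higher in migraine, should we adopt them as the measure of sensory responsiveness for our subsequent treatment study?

Your matching makes hearing loss, age and sex unlikely explanations for a group difference, and blind scoring protects against analyst bias. The 0.01 Hz high-pass preserves your frequencies of interest. Sweat and electrode drift are large in this range, but noise correction should largely handle activity unrelated to the stimulus rhythm.

The harder problem is activity that shares that rhythm. Everyone moves a slider in step with the tone, so movement preparation, execution and feedback from the hand all repeat every ten seconds. Slider position follows 0.1 Hz, while speed and reversals peak twice per cycle, contributing at 0.2 Hz, and uneven movements add further harmonics. Cz picks up auditory responses well, but it also lies near the supplementary motor area, where slow movement-related and anticipatory potentials are prominent. These are real brain signals, so ocular and muscle cleaning will leave them in, and noise correction will count them as response.

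Could they differ between groups? People with migraine often find sound more aversive even between attacks, and could plausibly make larger slider movements or track more attentively. That would give reliably higher scores with identical auditory cortical responses. In your treatment study, a drug that caused sedation or motor slowing could then appear to normalise sensory responsiveness. Adjusting for the slider trace would not settle this, because it is nearly collinear with the stimulus.

I would therefore not adopt the score on the strength of this protocol, since there is a substantial risk that it reflects the tracking task. Add passive listening blocks with the same tone, run before the slider is introduced, and collect loudness ratings after each trial. Carry the passive score forward only if the migraine difference holds there.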